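What does a control remove besides the thing under test? In marrow cultures, mast cells bind antibodies indiscriminately, probably through their granules. A control lacking the antibodies cannot show this, so mast cells get counted as other blood lineages. Matched antibodies of irrelevant specificity expose the error.

Likewise, overproducing a protein in a fly's clock cells can shift activity between day and night. Unrelated proteins can too, possibly through the burden of production, which parental controls never bear. Both controls remove a whole material to test one property.

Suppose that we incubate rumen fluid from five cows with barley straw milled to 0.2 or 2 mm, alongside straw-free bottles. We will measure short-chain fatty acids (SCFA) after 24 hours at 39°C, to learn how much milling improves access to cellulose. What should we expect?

The straw-free bottle, like the unstained tube and the parental fly, lacks both the specific property and the material carrying it. Fine straw will probably yield more, but crediting the whole gain to cellulose access may overstate it.

In human gut cultures, non-nutritive particles can modestly raise SCFA, finer ones more, even after 24 hours in 5% glucose. Laboratories report mixed results, and for rumen fluid this is only a suspicion. Check it with washed glass beads of both sizes, at several masses from 0 to 500 mg per 2 mL. Supply the same glucose to all these bottles, since starved cultures would hide the effect. Then compare the fine-minus-coarse differences for beads and straw at similar surface area.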